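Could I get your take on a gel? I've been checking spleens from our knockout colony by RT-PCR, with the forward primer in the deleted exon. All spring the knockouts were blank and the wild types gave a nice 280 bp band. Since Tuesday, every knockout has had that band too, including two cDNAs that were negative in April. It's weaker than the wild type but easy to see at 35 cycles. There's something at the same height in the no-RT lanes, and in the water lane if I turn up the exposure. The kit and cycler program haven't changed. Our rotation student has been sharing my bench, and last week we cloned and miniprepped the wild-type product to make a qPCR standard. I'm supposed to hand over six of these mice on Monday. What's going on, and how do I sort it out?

This is almost certainly contamination from the wild-type plasmid or the PCR product you cloned. The timing fits, April's negatives have turned positive, and a band in water can't come from the mice. It has probably reached a shared reagent or your pipettes.

The fastest fix is to replace everything at once. Use unopened water and master mix, filter tips, and borrowed pipettes at a bench that has never seen the plasmid. Reorder primers today, since the stocks may be affected. Run three water controls, the knockouts with their no-RT controls, and one wild type added last.

If the waters and knockouts are blank and the wild type works, you're done. If only the waters clear, the samples probably picked up template, so extract again from frozen spleen with fresh reagents. If the waters stay positive, use a pair with one primer outside the cloned 280 bp, which can't amplify the contaminant.

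For Monday, genotype fresh ear punches from the six mice with your genomic assay, set up in the clean area, and hand them over if they type as knockouts.

Wipe your bench and racks with fresh 10% bleach followed by water, and clean the pipette barrels. From now on, both of you should keep the plasmid and its dilutions away from PCR setup, as a miniprep holds billions of copies per microliter.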